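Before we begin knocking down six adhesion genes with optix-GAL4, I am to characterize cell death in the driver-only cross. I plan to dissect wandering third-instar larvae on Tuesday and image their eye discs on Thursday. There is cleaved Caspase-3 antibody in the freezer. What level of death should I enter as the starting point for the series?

I should stain some driver-only discs for cleaved Dcp-1 before entering any number. Caspase-3 can miss ordinary developmental death even when an induced-death control is bright, whereas Dcp-1 can pick out a band just ahead of the furrow. The difference has only been judged by eye, and not every lab gets the band, so our cross needs its own test.

I'll split siblings between the two rabbit antibodies, using Dcp-1 at 1:200 and Caspase-3 at 1:500, each with induced-death discs. On maximum projections, I'll measure the Dcp-1-positive fraction anterior to the furrow with fixed settings. My single threshold must capture visible cells and register an increase when death is induced there.

I'll also cross the driver to reaper/hid/grim RNAi, which should nearly erase any signal that depends on those genes.

Two blank stains with working positive controls will go down as "little apoptosis detected with these markers." If I get a band with Dcp-1 alone and the RNAi removes it, the whole series will be scored with Dcp-1.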